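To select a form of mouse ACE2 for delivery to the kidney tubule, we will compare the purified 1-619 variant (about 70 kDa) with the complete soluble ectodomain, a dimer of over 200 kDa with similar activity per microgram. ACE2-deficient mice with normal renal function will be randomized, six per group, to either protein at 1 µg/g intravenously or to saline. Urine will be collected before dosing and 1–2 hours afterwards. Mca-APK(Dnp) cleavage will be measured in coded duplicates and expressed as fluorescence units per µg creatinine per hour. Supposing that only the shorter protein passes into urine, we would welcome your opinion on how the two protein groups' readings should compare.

ACE2 cleaves Mca-APK(Dnp) between proline and lysine, separating the fluorophore from its quencher. The rate of fluorescence increase thus reports active enzyme, while creatinine corrects for urine concentration. These mice make no ACE2 of their own, and the proteins have similar activity per microgram, so equal doses give a fair comparison.

Other urinary peptidases may cleave some substrate, and urine itself fluoresces. However, steady fluorescence adds nothing to a rate, and background cleavage is measured in the predose and saline samples. To mimic filtration, it would have to rise selectively after the short protein, which is implausible in randomized mice with normal kidneys receiving similar enzyme activity.

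The 1-619 group should therefore show a clear rise at 1–2 hours, exceeding its own baseline and both other groups. The complete ectodomain group should remain near its low predose value and resemble saline. Even limited filtration of a 70 kDa protein should be detectable against that background. This outcome would support choosing 1-619 to deliver active ACE2 to the tubular lumen.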